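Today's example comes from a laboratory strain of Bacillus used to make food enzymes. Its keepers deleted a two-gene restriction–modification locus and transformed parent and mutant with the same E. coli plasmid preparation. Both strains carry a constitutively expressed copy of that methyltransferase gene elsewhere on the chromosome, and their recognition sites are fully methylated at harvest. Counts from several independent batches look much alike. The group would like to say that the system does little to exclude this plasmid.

Can they say it? Begin by asking what the deletion changed.

Ordinarily, removing both genes takes away the cutting enzyme and also strips a methyl mark from the chromosome. That mark can influence gene expression, and its loss can switch on a nuclease that attacks methylated incoming DNA. You might then see equal counts because each strain has a different strong barrier. In that situation you would need a mutant lacking only the endonuclease, and you would examine the double deletion by changing the plasmid's source and putting the methyltransferase back.

But look at these strains. Each has another copy of the methyltransferase, and each is fully methylated when the cells are collected. The mark was never lost, so its loss cannot have switched anything on. Functionally, these strains already differ in the endonuclease alone. We can go straight to the usual calculation.

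First, correct each colony count for dilution and the fraction plated, and divide by the micrograms of plasmid added. That gives you an efficiency.

Second, take the base-ten logarithm, keeping one value for each independent batch of cells. Several plates from one transformation still count as one observation.

Third, if the strains were prepared side by side, subtract the parent's log efficiency from the mutant's within each pair. Average those differences.

Fourth, divide the standard deviation of the differences by the square root of the number of pairs. Multiply by the critical t value, with one fewer degrees of freedom than pairs, and add and subtract that margin from your average.

Finally, raise ten to the average and to both limits. You now have fold restriction and its confidence interval.

If the interval is wide, they need more batches. If it sits tightly around one, their reading is right, and the system restricts this plasmid little under these conditions.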